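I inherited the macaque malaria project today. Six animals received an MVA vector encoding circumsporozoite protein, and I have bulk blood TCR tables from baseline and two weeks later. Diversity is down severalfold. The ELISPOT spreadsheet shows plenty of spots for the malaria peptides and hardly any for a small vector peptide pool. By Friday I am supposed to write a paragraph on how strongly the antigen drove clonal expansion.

Nobody here received empty MVA. Vector alone might shrink diversity just as far, and a one-cytokine assay on a few peptides could miss the cells responsible.

I need sequenced empty-vector animals matched for production, dose, route and schedule. At equal depth, I'll compare log10(diversity after/diversity before) between groups, crediting the antigen only with the excess. V/J usage and the fraction occupied by clones above 1% may prove more telling.

Friday's paragraph will say that diversity fell after immunization, with antigen and vector contributions unseparated. I'll cite ELISPOT separately to show that an antigen response exists.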